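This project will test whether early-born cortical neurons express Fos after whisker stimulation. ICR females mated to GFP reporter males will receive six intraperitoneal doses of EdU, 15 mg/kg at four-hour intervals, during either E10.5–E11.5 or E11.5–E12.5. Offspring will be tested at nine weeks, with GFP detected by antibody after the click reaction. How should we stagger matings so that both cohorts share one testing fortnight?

Many readers will worry that the copper in the click reaction quenches GFP, but your subsequent antibody staining takes care of that.

The calendar rests on a less visible assumption, which is that one demanding protocol can be moved along a developmental timeline and return the same number of animals. A developing subject changes from day to day, and what it can endure may change too. If the measurement comes months later, that limit decides whether there is a group to schedule.

Your two cohorts fall on opposite sides of such a limit. Roughly three pups in five should reach adulthood from the earlier window, whereas the later window will lose practically all of them at birth or through abandonment. This difference is known from experience and has no established explanation. However you stagger the matings, you would reach the testing fortnight with only one usable cohort.

Give each window a regimen compatible with rearing before you fix any dates. Keep six doses for E10.5–E11.5, and mate about five dams for every three you would otherwise need. For E11.5–E12.5, change to four doses of 15 mg/kg, six hours apart. Pups survive this, and their subplate labeling is still around five times that from one injection. Do not substitute smaller doses every four hours, which is untested and leaves the handling unchanged. Allow time for a pilot through weaning to learn the later cohort's yield, and then mate both groups in the same week.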